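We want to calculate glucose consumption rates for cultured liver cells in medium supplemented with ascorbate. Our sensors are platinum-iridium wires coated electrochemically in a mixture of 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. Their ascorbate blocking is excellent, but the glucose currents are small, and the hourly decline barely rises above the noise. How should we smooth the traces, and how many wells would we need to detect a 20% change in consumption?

Remake the sensors with 300 mM monomer before choosing any smoothing or well count. At 10 mM, the coating can exclude ascorbate yet capture little active enzyme, however much enzyme there is per monomer. You may be missing well over 90% of the attainable signal, which smoothing cannot restore. With concentrated monomer, 1 mg/mL enzyme should suffice.

The benefit is not seen in every lab, so calibrate several old and new sensors together. Use those with the lower ascorbate-to-glucose current ratio at your medium's concentrations, and then estimate your well count from fresh pilot traces.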